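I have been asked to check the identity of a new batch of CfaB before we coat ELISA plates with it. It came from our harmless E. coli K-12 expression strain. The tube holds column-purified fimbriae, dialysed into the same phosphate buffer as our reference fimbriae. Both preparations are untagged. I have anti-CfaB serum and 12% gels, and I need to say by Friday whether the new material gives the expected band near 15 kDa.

Both tubes hold purified protein in the same buffer, and that settles which reference I need. If I were loading whole cells, I would be wary of comparing them with a pure standard. Lysate can slow CfaB enough to lift its band above the identical purified protein, and I would then mix the reference into negative lysate to find the right position. Here neither lane will contain lysate, so an ordinary side-by-side comparison is sound.

I will take equal amounts of the new batch and the reference, heat them identically in the same sample buffer, and load them in adjacent lanes beside a ladder. After transfer I will probe with the serum, keeping the exposure short enough to see the centre of each band.

I will accept the identity if the new band lies level with the reference near 15 kDa. A reproducible offset or an extra band would need investigating as a possible real difference, such as degradation or incomplete processing. The reference can go on the gel with sample buffer alone.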